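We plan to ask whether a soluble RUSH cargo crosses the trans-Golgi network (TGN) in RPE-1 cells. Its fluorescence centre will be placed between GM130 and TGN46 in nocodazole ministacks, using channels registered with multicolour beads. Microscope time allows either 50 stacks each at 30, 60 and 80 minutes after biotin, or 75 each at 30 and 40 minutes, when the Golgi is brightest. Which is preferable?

Chromatic shift is the obvious concern over such distances, but bead registration deals with it. More important is that one number will represent molecules with different histories. Whenever a changed fraction is measured together with an unchanged one, its change looks smaller. Trypanosomes fed heavy acetate seem to make no fatty acids from it, probably because a large unlabelled stock dilutes the new product.

Here the changed fraction is cargo that has reached the TGN, and the diluent is cargo newly arrived from the ER. If a quarter sits at the cis face, position 0, and the rest in the TGN, position 1, the centre reads 0.75. The second schedule could measure this precisely at both times and wrongly suggest departure from the trans cisterna.

Choose the first schedule, because an early plateau can coexist with cargo concentrating in the TGN. The evidence is mainly from HeLa cells and varies between laboratories, so verify it in RPE-1. Confirm that the ER has drained at a late point while Golgi signal remains measurable, and see whether the cargo then meets TGN46. Before inferring bypass, examine more than 15 stacks at 30 minutes by immuno-electron microscopy for separate cis and TGN peaks. Also blot a reporter cleavable by the TGN protease furin. Mostly intact protein in cells, with only cleaved protein in the medium, would support passage.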